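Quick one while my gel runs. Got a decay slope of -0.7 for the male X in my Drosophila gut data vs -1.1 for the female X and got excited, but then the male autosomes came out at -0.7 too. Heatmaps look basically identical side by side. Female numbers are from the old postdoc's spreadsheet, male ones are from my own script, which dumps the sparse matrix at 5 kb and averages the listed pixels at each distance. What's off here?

Your script is almost certainly leaving out the zeros. A sparse dump lists only pixels with at least one contact, so you are averaging over the nonzero ones. At 5 kb, more and more pixels are empty as distance increases, and the mean of the listed raw counts can never fall below one. That props up the tail and flattens the slope on every chromosome, which fits both the autosomes and the matching heatmaps.

Instead, sum the contacts at each distance and divide by the number of possible pixels. For an arm with N bins and a separation of k bins, that is N minus k, less any pairs involving masked bins. The expected-cis command in cooltools handles this on a balanced matrix. Run it per chromosome arm, pool into logarithmically spaced distance bins, and fit both sexes over the same range, say 20 to 500 kb.

The quickest check is to run your unchanged script on the female matrix, which should also come out too shallow if depth is similar. If you only have the spreadsheet, rerun the male at 50 kb, where fewer pixels are empty, and see whether the slope steepens over the same distances. Any gap left after the fix could come from the postdoc's fitting range or normalisation, so recompute the female values before trusting it. For a real effect on the male X, compare the X minus autosome slope difference within each sex, across replicates.

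A slightly shallower male X, even at matched coverage, need not mean dosage compensation. Lacking a paired homolog may itself flatten the decay, probably by leaving the fibre more flexible. To check, split the curves by chromatin state: a shift in inactive regions too would fit lost pairing, though not prove it.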